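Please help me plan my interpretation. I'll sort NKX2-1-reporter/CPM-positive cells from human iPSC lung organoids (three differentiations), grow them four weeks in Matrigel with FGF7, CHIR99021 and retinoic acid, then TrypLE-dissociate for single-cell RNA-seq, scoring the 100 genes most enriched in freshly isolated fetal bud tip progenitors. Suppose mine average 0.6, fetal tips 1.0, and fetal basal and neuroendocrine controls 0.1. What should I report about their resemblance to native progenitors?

Your cells score well above the basal and neuroendocrine controls, which supports a bud tip program. The gap from 0.6 to 1.0 is harder to interpret, because your cells differ from the reference in both origin and environment. A fresh-tissue signature includes genes responding to mesenchyme, native matrix and oxygen levels, and four weeks in Matrigel could plausibly lower enough of them to explain much of that gap. Choosing the genes in those same fetal tips also favours their score. Your negative controls cannot show how an authentic progenitor would score after culture.

The useful benchmark is primary fetal bud tips grown, dissociated and scored identically. If they also score near 0.6, culture could explain the shortfall. If they stay near 1.0, your cells really differ. Check too whether your average hides high- and low-scoring populations.

Report that your cells are bud tip-like, with substantial enrichment of the fetal signature, but that the remaining difference cannot yet be assigned to culture or incomplete identity. Don't describe them as 60% native.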